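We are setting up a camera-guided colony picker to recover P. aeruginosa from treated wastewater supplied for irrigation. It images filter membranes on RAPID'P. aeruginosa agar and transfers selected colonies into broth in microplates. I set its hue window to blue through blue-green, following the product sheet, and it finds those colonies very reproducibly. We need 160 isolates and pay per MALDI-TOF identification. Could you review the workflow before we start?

Your hue window excludes brown, and most P. aeruginosa on effluent membranes are brown-tinged. Colonies that are only blue or green are mostly other species, so the picker will reproducibly collect the wrong organisms.

The transfer to broth also skips a cheap screen. Roughly a quarter of presumptive colonies from such membranes cannot regrow directly on the selective agar. Nearly all of those are non-targets that you would otherwise pay to identify.

1. Image membranes after 21 ± 3 hours at 41.5 °C, accepting those with 10–80 colonies.
2. Reset the window to cover blue, green, brown and their mixtures. Check by eye that the software selects the muddy-looking colonies.
3. Schedule about 240 picks, or 1.5 for each isolate required, and save each colony's image.
4. Streak every pick directly onto RAPID'P. aeruginosa agar, by hand if necessary. At eight per plate, you need 30 plates.
5. Incubate under the original conditions and advance only streaks that grow with an accepted colour. Budget for about 180.
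6. Run MALDI-TOF on these, expecting roughly nine in ten to be P. aeruginosa. Revise the number of picks once your first batch is identified.

These are planning figures with a narrow evidence base, and your camera's colour calls need their own check. During commissioning, pick every colony from several membranes regardless of hue. Streak each on selective and non-selective agar, and identify them all, using the non-selective growth for any that fail.

Tabulate true and false positives (TP, FP) and negatives (TN, FN), first for the camera alone and then for the camera plus restreaking. Compare sensitivity, TP/(TP+FN), specificity, TN/(TN+FP), and the false share of selections, FP/(TP+FP). Restreaking should cut the false share substantially and leave sensitivity almost intact. If sensitivity is poor at both stages, revisit the hue window.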